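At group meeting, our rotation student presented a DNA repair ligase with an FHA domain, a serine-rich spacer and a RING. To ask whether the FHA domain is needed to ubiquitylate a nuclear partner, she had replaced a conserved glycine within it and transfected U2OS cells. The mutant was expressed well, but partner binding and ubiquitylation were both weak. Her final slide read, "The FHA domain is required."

Good expression does not exclude a distorted FHA domain hampering the rest of the ligase. Necessity is better tested by its absence. She should delete precisely that fold and retain the serine-rich spacer, whose loss could itself prevent binding.

Both assays then need repeating with wild type, a RING-dead version and empty plasmid. If the deletion performs normally at similar levels, her slide should say "dispensable under these conditions". If it performs poorly, she should vary the boundary and verify self-ubiquitylation. Point mutants do not always mislead, but hers cannot settle this alone.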